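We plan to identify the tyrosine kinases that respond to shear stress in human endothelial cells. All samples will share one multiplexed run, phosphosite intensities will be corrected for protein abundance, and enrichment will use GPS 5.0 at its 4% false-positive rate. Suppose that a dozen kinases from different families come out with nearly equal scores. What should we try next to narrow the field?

A broad response often raises fears that protein levels have shifted, but your abundance correction already covers that.

I would look at the fact that every candidate is represented only by its highest-scoring predictions. When different models reserve their highest marks for the same few items, such shortlists are near copies. Any test built on them returns much the same answer under different names, and more replicates won't break the tie.

Your dozen kinases could thus be one cluster of responsive phosphotyrosines counted twelve times, which you might misread as widespread activation. With GPS 5.0 tyrosine models, tightening from 15% to 4% increases overlap, and the overlap joins distant relatives. A preference for much-studied sites is a possible reason, but it remains unproven, and other predictors separate better when tightened.

Try loosening the cutoff. Rebuild the sets from unfiltered scores on known phosphosites at 15% and 9%, alongside your 4% version. For each pair of kinases, divide the sites they share by the sites that either has, and draw a link at about 0.5 or above. See whether your dozen form one cluster. If overlap grows with stringency, remove the most connected sites and recalculate, since a common core should reveal itself by a drop. Check too whether sites found in more databases receive more kinases at 4%.

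Then repeat the enrichment at the cutoff with the fewest linked kinases and sufficient coverage, most likely 15%. Report any that remain linked as a single unresolved group.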